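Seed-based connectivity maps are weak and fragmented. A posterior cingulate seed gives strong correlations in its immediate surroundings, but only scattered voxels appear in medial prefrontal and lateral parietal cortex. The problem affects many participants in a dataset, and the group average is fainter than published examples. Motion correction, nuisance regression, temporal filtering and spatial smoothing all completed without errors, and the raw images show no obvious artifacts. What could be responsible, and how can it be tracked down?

The likeliest explanation is that preprocessing is leaving too much voxel noise or removing real signal. Strong correlations around the seed offer little reassurance, since neighboring voxels share noise.

In a few participants, correlate mean posterior cingulate and medial prefrontal time series after each step. Values around 0.4 or higher despite speckled maps suggest voxel noise, while a sudden collapse identifies a harmful step.

1. Smoothing may be ineffective. Check the units, the mask and which file was analyzed, then compare temporal SNR with that from a plain 6 mm FWHM Gaussian. Edge-preserving methods can finish normally while barely smoothing, and smoothing confined to cortex averages fewer voxels at the same FWHM, especially with coarse voxels.
2. Denoising may be too aggressive. Filtering, censoring and numerous regressors can exhaust the degrees of freedom. Try motion parameters plus eroded white matter and CSF signals, regressing and filtering in one step.
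3. The filter may be wrong. Verify the header TR and check that the output spectrum retains about 0.01 to 0.1 Hz.
4. The seed or registration may be off. Overlay a 6 mm radius sphere near MNI 0, -52, 26 on each normalized functional image.
5. Motion or short scans may limit the data. Plot connectivity against framewise displacement and retained minutes, aiming for at least five, preferably ten.

If nothing stands out, run those participants through fMRIPrep and XCP-D or through CONN. A recovered network implicates the original pipeline; otherwise, examine raw temporal SNR and use regional averages.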